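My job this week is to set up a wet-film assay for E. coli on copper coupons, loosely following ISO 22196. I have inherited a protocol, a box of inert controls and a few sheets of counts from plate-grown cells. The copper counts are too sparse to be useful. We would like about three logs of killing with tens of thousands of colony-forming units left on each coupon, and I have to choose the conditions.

There are two targets here, and each has its own setting. Contact time sets the kill, and density sets how many cells remain.

Before either, I must settle the pre-culture, since cells from liquid withstand copper better than cells from agar. I will stay with plates and use 1/500 nutrient broth for every suspension. Next comes a time course on fresh coupons, to find where R = log10(control count / copper count) reaches 3, with controls held equally long.

The density I need is then survivors × 10^R / volume. For 40,000 survivors from 0.4 mL, that is 10^8 cfu/mL, which I will record as a departure from the standard.

I am tempted to add time to allow for copper bound by all those cells. However, that calculation treats the coupon as a fixed dose and can underestimate killing by two logs or more. On the metal, R is about the same across 10^5 to 10^9 cfu/mL.

Support for that is slim, and not every laboratory agrees. I will compare low, middle and high densities from three separate cultures, and inspect the confidence interval for the slope of R against log10 density. They must run together, because R can drift a log between experiments.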